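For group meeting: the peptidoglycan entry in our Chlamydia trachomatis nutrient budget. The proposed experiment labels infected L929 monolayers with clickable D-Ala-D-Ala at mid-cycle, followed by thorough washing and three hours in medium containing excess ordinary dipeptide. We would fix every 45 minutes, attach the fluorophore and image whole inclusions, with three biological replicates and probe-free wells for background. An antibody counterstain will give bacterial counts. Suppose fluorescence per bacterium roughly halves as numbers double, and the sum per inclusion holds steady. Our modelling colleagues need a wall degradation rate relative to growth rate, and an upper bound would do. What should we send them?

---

A steady total with halving per cell looks like stable wall being shared between daughters, which would put degradation well below growth. That reading requires label to leave the measured pool whenever wall is degraded.

Bleaching is a small concern because each time point is a separately fixed sample, and probe-free wells account for nonspecific click staining. Counting errors would affect the signal per bacterium but not the inclusion total. The conservation is therefore probably real.

However, C. trachomatis has no conventional sacculus to share out. Its peptidoglycan is a narrow band that is built, remodelled and dismantled with division. Over a full doubling, substantial turnover is expected, so something else may be keeping the signal constant.

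The probe is a metabolic substrate as well as a marker, and its tag can remain on the stem peptides released by wall cleavage. Chlamydia is thought to retain and reuse much of its wall material. If tagged fragments return to new wall, or stay in the inclusion in a fixable form, degradation produces no loss of fluorescence. Excess ordinary dipeptide competes with free probe, including any left in host cells, but it need not compete with larger fragments reused beyond the dipeptide ligation step, or with labelled precursors already made. Washing does not reach those pools either. How much tag survives by these routes is uncertain, but imaging whole inclusions cannot exclude them. Stable wall and rapid turnover with efficient recovery could give the same curves.

The modellers should therefore receive only an upper bound on net label loss from the inclusion, calculated from the confidence interval on the total fluorescence slope and divided by the measured growth rate. These data supply no upper bound on wall degradation. That rate should remain a free parameter, coupled to a recycling fraction, and it could plausibly equal or exceed the growth rate.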